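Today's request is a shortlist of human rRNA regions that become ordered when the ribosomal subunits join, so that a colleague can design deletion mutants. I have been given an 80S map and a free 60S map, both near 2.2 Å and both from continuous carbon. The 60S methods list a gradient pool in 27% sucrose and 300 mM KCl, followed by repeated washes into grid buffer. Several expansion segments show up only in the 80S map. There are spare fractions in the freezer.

Subtracting the maps would give me a list today, but it would assume that the 60S particles were intact. Those washes removed the sucrose, and without it free subunits can aggregate and lose peripheral order. Assembled ribosomes reportedly cope well, so preparation damage could look exactly like ordering upon joining. Neither the carbon nor the resolution excludes this. I need a 60S map prepared with sucrose before anyone makes mutants.

1. I'll check whether the weak segments and stalks share a face that could have touched an interface, and look for classes with close neighbours.
2. I'll dilute the spare fractions once, sixfold, to 12% sucrose and 100 mM KCl. Using (6 × target − pool)/5, my diluent needs 9% sucrose and 60 mM KCl, along with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
3. I'll bring that to about 2 µM by ultrafiltration, with no washes or gel filtration, and snap-freeze what I don't need.
4. At the plunger, I'll dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. That leaves 200 nM particles and 1.2% sucrose. Any other dilution means adjusting sucrose separately.
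5. I'll put 4 µL on glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge. I'll screen nearby sucrose levels for clumping and contrast, adding tomograms if possible to see ice thickness, particle depth and crowding at hole edges.
6. I'll compare the two 60S maps with matched particle counts, filtered to around 6 Å.

Regions that come back without any 40S present come off the shortlist. Those still weak remain candidates only, since the L1 stalk and expansion segments really do move, and 1.2% may not be optimal. Support for this recipe is limited and its mechanism is unsettled, so I'll tell my colleague that the list must wait for our own comparison.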